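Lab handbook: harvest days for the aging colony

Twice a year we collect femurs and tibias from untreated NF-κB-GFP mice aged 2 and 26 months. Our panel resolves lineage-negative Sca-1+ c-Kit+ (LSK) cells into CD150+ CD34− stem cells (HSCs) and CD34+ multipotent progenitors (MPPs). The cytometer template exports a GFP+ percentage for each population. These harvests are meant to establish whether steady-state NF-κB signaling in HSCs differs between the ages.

1. **Assay fresh cells first.** Measure phospho-p65 (Ser536) in pooled LSK cells and Il6 mRNA, surface IL-6R and surface TLR4 in HSCs. These determine the conclusion, since GFP frequency can drop while signaling climbs. Low activity may escape detection, and highly activated old HSCs may differentiate away.

2. **Compare HSCs with MPPs within each mouse.** A GFP shortfall confined to old HSCs fits selective exit from their gate.

3. **Challenge the reporter.** Split LSK cells and give half 200 ng/ml LPS with 1 µg/ml Pam3CSK4 for eight hours. A poor response in old cells raises the possibility of silencing or a signaling defect.

4. **Test self-renewal.** Plate 500 HSCs from each GFP fraction in methylcellulose, then transfer 5,000 cells after twelve days. From secondary colony counts, compute 1 − (GFP+ / GFP−). A higher value in old mice suggests that activation costs them more self-renewal.

5. **Read the results together.** Record lower signaling only when step 1 shows it. If step 1 shows an increase, good induction and a greater deficit favor loss of activated HSCs. Mark that explanation as provisional, because none of these assays follows cells out of the gate.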